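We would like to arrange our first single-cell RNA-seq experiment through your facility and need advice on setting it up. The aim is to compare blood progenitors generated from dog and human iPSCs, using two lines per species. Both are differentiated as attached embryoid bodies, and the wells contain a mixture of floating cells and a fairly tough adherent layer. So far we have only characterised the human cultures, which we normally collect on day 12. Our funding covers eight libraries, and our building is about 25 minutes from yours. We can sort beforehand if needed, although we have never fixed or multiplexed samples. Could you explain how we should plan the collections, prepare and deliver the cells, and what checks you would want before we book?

We suggest using your eight libraries for two independent differentiations of each of the four lines, delivered fresh without multiplexing. Match species by stage, since day 12 may miss the dog progenitors. With blood cytokines including EPO from day 6, dog CD34+CD45+ cells can peak on days 6 to 7 after EB plating and vanish by day 9, even as floaters increase. Provisionally plan for day 7, staggering starts to collect two batches of all four lines, so species isn't confounded with batch.

Timing may vary with line and protocol, so before booking, stain both dog lines daily on days 5 to 9 with canine-validated CD34 and CD45 antibodies. Run colony assays in both species, as these early progenitors may be more primitive than your human ones. Check floating and adherent fractions separately, as progenitors may sit in either.

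On the day, save the floaters, digest the adherent layer with collagenase followed by brief TrypLE, adding DNase, then pool and filter at 40 µm. Sort live singlets, enriching for CD34 only if progenitors are scarce and staining works comparably in both species. Wash thoroughly and bring ideally 100,000 cells per sample, at about 1,000 per µl in PBS with 0.04% BSA, on wet ice. The journey is fine if we load within about an hour. We would target 5,000 to 10,000 cells per library.

Please rehearse once, including the wait, and send us flow plots, counts and viability, aiming for over 85% with few clumps. If collections can't be synchronised, test cryopreservation and apply it to every sample. Avoid probe-based fixed kits designed for human or mouse, and plan to compare one-to-one orthologues.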